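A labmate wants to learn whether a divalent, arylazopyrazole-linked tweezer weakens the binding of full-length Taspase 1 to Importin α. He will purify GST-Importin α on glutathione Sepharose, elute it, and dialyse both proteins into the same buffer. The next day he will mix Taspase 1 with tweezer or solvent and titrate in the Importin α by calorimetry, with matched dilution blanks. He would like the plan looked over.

A binding signal reports inhibition only if the compound acts on the proteins without also binding the assay's support. Most divalent arylazopyrazole tweezers stick to glutathione Sepharose, so GST pull-downs containing them need a bait-free bead control and are often uninterpretable.

Here the Sepharose serves only for purification. The protein is eluted before any tweezer is added, so compound and resin never meet, and a bead control would tell him nothing about this measurement. He should run the titrations as planned, subtract the blanks, and compare the fitted affinities with and without tweezer.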